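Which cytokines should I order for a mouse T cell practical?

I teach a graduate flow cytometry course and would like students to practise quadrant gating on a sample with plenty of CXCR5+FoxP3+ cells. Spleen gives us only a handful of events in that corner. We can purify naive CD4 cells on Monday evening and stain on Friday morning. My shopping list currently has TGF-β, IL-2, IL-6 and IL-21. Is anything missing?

Best answer: The only cytokine you need is TGF-β. Put it in on Monday as you activate on anti-CD3/CD28, together with anti-IFN-γ and anti-IL-4, and leave the plate for 3.5 days. Around 40% or more should carry both markers, though rehearse first, as that figure comes from one lab.

TGF-β switches on CXCR5 as well as FoxP3, and the cells make a suitable amount of IL-2 themselves. Supplementing IL-2 lowers CXCR5, while blocking it lowers FoxP3. IL-6 plus IL-21 nearly eliminates FoxP3 in these cultures, even though Tregs taken from immunised mice tolerate the pair.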